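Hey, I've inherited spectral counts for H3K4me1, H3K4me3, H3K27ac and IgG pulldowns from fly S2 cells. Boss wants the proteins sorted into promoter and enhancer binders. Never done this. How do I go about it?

Remove the background first, then compare H3K4me3 (promoters) with H3K4me1 (enhancers). Keep proteins with at least five spectra in a mark pulldown and roughly threefold more than in IgG. With replicates, SAINTexpress does this filtering more rigorously.

Scale the three mark samples to equal total counts, add one to every value to handle zeros, and calculate log2(H3K4me3/H3K4me1). Call anything above 1 promoter-leaning, anything below minus 1 enhancer-leaning, and the rest unresolved. H3K27ac marks both when active, so use it only as supporting evidence.

Check that TAFs land on the promoter side, and that any replicates agree. Give your boss a ranked candidate list with the raw counts alongside, since low counts make shaky ratios and H3K4me1 also covers gene bodies in flies. Flag Polycomb subunits, since spreading around repressed promoters low in both marks can give ties or false enhancer calls. Flies may differ here, so check them against S2 ChIP-seq.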